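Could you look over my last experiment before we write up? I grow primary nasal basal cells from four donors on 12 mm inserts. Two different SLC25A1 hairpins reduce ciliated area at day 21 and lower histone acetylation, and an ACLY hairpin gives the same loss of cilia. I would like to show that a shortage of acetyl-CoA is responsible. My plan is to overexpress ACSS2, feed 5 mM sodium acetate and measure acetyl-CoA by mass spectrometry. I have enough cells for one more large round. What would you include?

Spend most of those cells on restoring citrate. Your acetate arm will probably lose more cilia than the knockdown alone, even if acetyl-CoA goes up. ACLY and ACSS2 seem to supply distinct pools, which a whole-cell extract mixes together.

First, introduce SLC13A5, because airway basal cells barely express this citrate importer. Grow them with and without added citrate, and verify uptake on your mass spectrometer. Expect partial recovery with both, and none from the importer alone.

Second, add back hairpin-resistant SLC25A1, comparing equal protein levels of wild type and transport-dead R282H. Recovery with only the wild type implicates transport.

Keep ACSS2 as a side question about whether the source matters. Cross enzyme with acetate in both scrambled and knockdown cells, since separate pools are only inferred and the bypass could itself do damage. Check your medium too, as roughly 2 mM acetate may already be saturating.

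Collect inserts two days after airlift for accessibility and H3K27 acetylation at the FOXJ1 promoter. On day 21, measure ciliated area and FOXJ1 mRNA, and count goblet cells to catch a general block.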